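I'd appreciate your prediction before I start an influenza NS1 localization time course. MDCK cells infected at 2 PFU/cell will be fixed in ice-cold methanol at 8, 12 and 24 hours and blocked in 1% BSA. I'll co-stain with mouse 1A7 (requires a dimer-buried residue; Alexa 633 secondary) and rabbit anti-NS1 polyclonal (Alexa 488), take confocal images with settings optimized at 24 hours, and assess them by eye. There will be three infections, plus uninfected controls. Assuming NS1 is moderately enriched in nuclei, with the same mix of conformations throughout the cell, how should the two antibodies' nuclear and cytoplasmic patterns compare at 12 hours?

Let's write each signal as local NS1 concentration times the fraction recognised times channel brightness. With the same conformational mix everywhere, the last two factors cancel from the nuclear-to-cytoplasmic ratio, even if methanol exposes extra epitope.

Could a dimmer far-red channel fool us? Suppose nuclei hold 200 units and cytoplasm 100. A fivefold dimmer channel gives 40 and 20, the same ratio. To look exclusively nuclear, that cytoplasmic signal must sink into background. But NS1 is abundant early, and at 12 hours it is probably within a few fold of its 24-hour level, so our settings should capture both compartments.

Could antibody run out? Very roughly, a hundred thousand cells with a few million NS1 molecules each offer a few hundred billion targets, comparable to the antibody in 100 µl at 1 µg/ml. Some depletion is possible, but it should mainly dim the staining. Methanol opens nuclei well, and an hour is normally ample to penetrate a few micrometres.

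We should therefore see matching patterns at 12 hours, with both antibodies showing moderately brighter nuclei and clear cytoplasmic staining. The 1A7 signal may be fainter overall, so we should compare the channels separately in greyscale rather than judge the merged colour.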